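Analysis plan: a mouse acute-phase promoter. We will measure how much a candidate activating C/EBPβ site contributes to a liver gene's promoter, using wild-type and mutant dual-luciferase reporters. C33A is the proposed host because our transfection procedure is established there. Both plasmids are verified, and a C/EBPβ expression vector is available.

An immediate comparison could mistake the host's limitations for an inactive site. In HPV control regions, activating C/EBPβ site mutations that cost about fourfold in HeLa do little in C33A, possibly because it is deficient in the SWI/SNF ATPases BRM and BRG1. That evidence is sparse and inconsistent across laboratories, so we will check our own hosts and borrow no effect size.

**Host qualification.** We will immunoblot C33A and a liver-derived line for both ATPases and for activating LAP and inhibitory LIP, then pilot our constructs in each. A host qualifies only if a known activating C/EBPβ site mutant loses activity. Stimulation by overexpressed LAP will not count, since it may be indirect.

**Endpoint.** We will titrate 25 to 200 ng of reporter against fixed normalizer and calculate mutant/wild-type curve areas within each line.

**Replication.** Each qualified host gets 8(s/d)² + 2 independent experiments, with s the pilot standard deviation of log2 ratios and d the log2 effect sought.

**Null results.** The 90% confidence interval must fall within 0.8 to 1.25, and we will confirm lost binding in vitro.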